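A concentrated milk drink taken after exercise can leave unabsorbed carbohydrate holding water in the bowel. If rehydration is scored as fluid drunk minus urine passed, water lost in stool counts as retained, and the stronger drink is flattered. Any figure obtained by subtraction absorbs every contribution that nobody measured, and those contributions need not be equal between treatments.

**Worked case**

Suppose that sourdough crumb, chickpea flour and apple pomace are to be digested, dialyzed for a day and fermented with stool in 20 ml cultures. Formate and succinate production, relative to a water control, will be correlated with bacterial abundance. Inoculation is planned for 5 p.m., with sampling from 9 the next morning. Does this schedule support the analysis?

The excess over water corresponds to the retention score, and acid entering with each food to the uncounted stool water. Production will be overstated most for the food that brings most, and bacteria that thrive on that food may be wrongly identified as producers. Stool can be collected as the hours pass, but a culture's starting state has to be caught at once.

The schedule must therefore change. Digests can still contain acids after prolonged dialysis, and formate found the next morning may be the remnant of a higher initial level. Reserve time to sample every vessel immediately after inoculation, centrifuge and freeze the supernatants. Add a five-hour sample to catch early peaks, starting earlier if necessary. Then correlate abundance with each vessel's change from its own baseline, minus the control's change.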